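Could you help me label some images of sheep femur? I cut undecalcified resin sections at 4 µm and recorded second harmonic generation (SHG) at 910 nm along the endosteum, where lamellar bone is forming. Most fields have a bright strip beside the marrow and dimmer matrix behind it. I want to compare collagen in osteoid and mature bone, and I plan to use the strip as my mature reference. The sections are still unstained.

That strip is probably deep, unmineralized osteoid, so your labels could reverse the comparison. Expect it to outshine mature bone in these sections despite having far fewer fibrils. Its collagen molecules appear ordered enough to generate SHG, while mineral may weaken the signal from bone.

Take backscattered electron images of the very sections you scanned, and register them to the SHG using osteocyte lacunae. Label mineralized matrix as bone, and provisionally label the bordering band with SHG but little mineral as deep osteoid. Evidence for this ordering is limited, so confirm it in each sheep.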